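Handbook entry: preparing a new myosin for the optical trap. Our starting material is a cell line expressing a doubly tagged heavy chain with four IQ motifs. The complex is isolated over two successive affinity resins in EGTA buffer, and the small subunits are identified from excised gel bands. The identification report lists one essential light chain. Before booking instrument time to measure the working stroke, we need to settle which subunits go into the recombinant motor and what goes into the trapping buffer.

Two rounds of capture and washing select for chains that dissociate slowly. The reported chain may occupy just one motif, while calmodulin fills the others in the working motor and washes away completely, even in EGTA. Steps 1 and 3 matter most.

1. Run parallel pulldowns in 1 mM EGTA and 1 mM calcium, each against a construct lacking the IQ motifs. Keep candidates from either, since calcium can reveal calmodulin that the motor also needs in EGTA. Test calmodulin even if neither recovers it.

2. Coexpress the heavy chain, essential chain and calmodulin. Add free calmodulin during purification to replace what dissociates.

3. Before trapping, titrate the chains separately and together into gliding assays in EGTA, covering roughly 0–10 µM calmodulin. Fit v = v0 + (vmax − v0)C/(EC50 + C), where C is the added concentration, v0 the unsupplemented speed, vmax the plateau and EC50 the concentration giving half the gain. Rescue suggests vacant sites. If extra essential chain reduces that rescue, it is probably competing for calmodulin's sites. In that case, supply it only by coexpression and keep saturating calmodulin in the trapping buffer.

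4. Coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification locates a tight site. A negative is inconclusive because isolated motifs may bind poorly.

5. Cosediment the motor with actin to remove free chains, and measure their ratio against purified standards of each. Get the total from the complex's mass, using gentle crosslinking and size exclusion with multiangle light scattering. Both measurements are needed because the chains have similar masses, and heavy-chain amounts calibrated with albumin can mislead.

6. Confirm that recruitment in cells requires the IQ motifs, because a motor with nonnative chains can also reach full speed.

Better recovery in calcium does not justify trapping in calcium, which can strip calmodulin or slow a myosin. Omit supplements if the motor is fully occupied and adding chains changes nothing.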